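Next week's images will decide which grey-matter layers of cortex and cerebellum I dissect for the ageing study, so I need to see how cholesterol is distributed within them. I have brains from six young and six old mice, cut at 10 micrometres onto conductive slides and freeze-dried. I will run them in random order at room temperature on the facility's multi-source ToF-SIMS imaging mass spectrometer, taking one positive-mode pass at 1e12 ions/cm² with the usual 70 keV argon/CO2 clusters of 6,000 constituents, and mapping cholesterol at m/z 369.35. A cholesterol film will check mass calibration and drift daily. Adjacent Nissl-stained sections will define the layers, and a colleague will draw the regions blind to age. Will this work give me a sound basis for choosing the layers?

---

Random order, daily calibration and blind outlining deal well with drift and observer bias. The peak at m/z 369.35 is also a reasonable marker, being protonated cholesterol minus water. Cholesteryl esters give the same ion, but nearly all cholesterol in healthy brain is unesterified, so they should matter little.

Your dose amounts to one impact per 100 square nanometres, so you sample only a thin surface skin of each section. That skin needs to represent the tissue beneath it. In dried brain sections under vacuum at room temperature, however, cholesterol migrates to the surface and can crystallise there, especially over white matter. Brightness may then reflect accumulation at the surface more than the original concentration.

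Ion formation adds a separate difficulty. The yield of this ion depends on proton transfer, and hence on the surrounding molecules. With argon-based clusters, cholesterol tends to appear strongly in white matter and very weakly in grey, although grey matter contains plenty. Your layers differ in myelin, protein and phospholipid content, so apparent bands could follow myelinated fibres while real differences elsewhere remain near background. Water clusters supply protons and reduce this suppression, whereas simply collecting more counts would leave the bias intact. A pure cholesterol film cannot reveal either problem, and all twelve brains could reproduce the same misleading pattern.

As planned, I think there is a high risk of choosing the wrong layers, though I cannot say how large the distortion would be. I would use next week for a pilot with a water-cluster beam, if the facility can provide one, on freshly cut sections kept frozen and hydrated throughout. Cooling your dried slides would not reverse any migration that has already happened. Check the layer ranking against filipin staining for free cholesterol on neighbouring sections, which does not depend on ion yield and can guide you if the beam is unavailable. Commit to the dissection once that independent stain supports the pattern within grey matter.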